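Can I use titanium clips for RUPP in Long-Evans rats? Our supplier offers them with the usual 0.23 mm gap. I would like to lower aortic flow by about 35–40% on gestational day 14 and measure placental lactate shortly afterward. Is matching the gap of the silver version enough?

Matching it could leave you far past your target. Silver clips that size immediately remove about 85% of downstream flow in anesthetized day 14 Sprague-Dawley dams with clipped ovarian arteries. The figure isn't established for your strain or metal, so measure it. Practical experience suggests beginning around 0.43 mm. In a few steadily anesthetized dams, take probe readings for ten minutes before and five after clipping, alongside shams clipped on fat. Adjust until the drop is 35–40%, verify blood pressure if you also need hypertension, and order that size.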